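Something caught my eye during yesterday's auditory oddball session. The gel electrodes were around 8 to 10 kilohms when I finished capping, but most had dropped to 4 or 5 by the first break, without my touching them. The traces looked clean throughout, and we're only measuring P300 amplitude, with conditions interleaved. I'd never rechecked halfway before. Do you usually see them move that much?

Yes, that's a normal drop. Gel gradually hydrates the outer layer of skin and seeps into pores, helped by warmth and a little perspiration, so impedances often fall by that much over the first 15 to 30 minutes before levelling off.

Your P300 amplitudes should be fine. A modern amplifier's input impedance is so high that a few kilohms makes a negligible difference to signal size, and interleaving spreads any change in noise evenly across conditions. Keep the session and analyse it as usual.

Next time, gel the reference and ground first and let the cap settle while you explain the task. Borderline electrodes will often come down without further scrubbing.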